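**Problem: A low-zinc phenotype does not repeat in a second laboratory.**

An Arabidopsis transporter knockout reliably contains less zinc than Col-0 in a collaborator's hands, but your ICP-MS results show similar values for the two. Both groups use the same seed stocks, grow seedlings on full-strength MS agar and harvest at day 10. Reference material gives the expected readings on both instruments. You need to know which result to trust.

**Possible cause:** The two media may differ in citrate. Standard MS contains none, but a premix can include it. This chelator can reduce seedling iron and affect zinc unequally across genotypes, so both results could be correct. Elemental analysis of the media will not detect it.

**What to do:**

1. Ask each supplier for the full composition, including chelators and stabilisers.
2. Prepare MS from individual salts. Split it and add 0, 0.5 or 1 mL of 100 mM citrate per litre, giving 0, 50 and 100 µM. Adjust each to pH 5.7.
3. Sow both genotypes on these and on each laboratory's usual medium.
4. Harvest at least three pools of roughly 200 seedlings per combination at exactly day 10, since age can also change the difference.
5. Compare knockout-to-control ratios and test for a genotype-by-citrate interaction.

**Interpretation:** If matching the collaborator's citrate concentration restores the deficit, report it as citrate-dependent. Otherwise, look for another cause. The supporting evidence is narrow, and it is unknown how many products contain citrate.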